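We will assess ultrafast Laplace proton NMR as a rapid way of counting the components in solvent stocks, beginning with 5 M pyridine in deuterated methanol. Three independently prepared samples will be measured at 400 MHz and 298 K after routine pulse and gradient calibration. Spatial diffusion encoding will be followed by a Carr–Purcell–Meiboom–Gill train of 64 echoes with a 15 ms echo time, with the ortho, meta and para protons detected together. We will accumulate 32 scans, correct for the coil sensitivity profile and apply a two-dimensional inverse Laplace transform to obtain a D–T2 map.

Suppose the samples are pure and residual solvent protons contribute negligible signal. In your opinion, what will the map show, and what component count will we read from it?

A wrong count from pure, well-calibrated samples would point to the inversion's assumption that every echo train is a sum of decaying exponentials. Genuine T2 differences among the ring positions are probably too small to resolve, but scalar coupling is more serious.

Nonselective 180° pulses refocus chemical shifts but not proton–proton coupling. CPMG suppresses that evolution only when pulsing is fast compared with the shift differences. Here those are roughly 160–450 Hz, against only 67 pulses per second. With neighbouring-proton couplings of about 5–8 Hz, the echoes will dip strongly within roughly 50–100 ms and oscillate during the 960 ms train. The inversion cannot represent oscillations and will tend to fit the early drop as an additional fast relaxation. Coil correction cannot remove this, and all three samples will reproduce it.

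The map will most likely show one diffusion coefficient but two or more apparent T2 peaks, giving a false count of at least two for a single compound. Their exact number and positions will depend on regularisation. The shared D is the warning sign. Repeating with perfect-echo refocusing, or echo spacing well below a millisecond in a conventional CPMG, should suppress the spurious short-T2 peak.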